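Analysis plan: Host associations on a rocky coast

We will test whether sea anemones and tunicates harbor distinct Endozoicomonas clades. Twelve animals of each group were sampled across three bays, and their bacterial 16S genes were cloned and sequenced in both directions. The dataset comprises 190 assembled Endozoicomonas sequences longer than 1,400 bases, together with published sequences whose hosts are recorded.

The usual first move is one tree of everything, but divergent 16S copies can split a single symbiont among clades. We will instead define copy types from blocks that differ within complete genomes and recur across strains. New and published sequences will all be typed, ambiguous ones withheld, and exclusions counted per host. Each well-represented type will be realigned and analyzed alone by likelihood, parsimony, and Bayesian inference. Since these methods can still dispute about two-thirds of splits, only clades in their strict consensus will support claims of host specificity.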